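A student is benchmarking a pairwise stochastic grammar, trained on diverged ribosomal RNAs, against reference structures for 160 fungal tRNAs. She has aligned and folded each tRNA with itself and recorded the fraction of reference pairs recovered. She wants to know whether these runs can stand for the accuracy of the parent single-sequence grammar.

A sequence aligned to itself is perfectly conserved, even in loops. If training linked conservation to pairing, loops will attract false pairs. Adding F false pairs to N predictions, C of them correct, leaves sensitivity untouched but lowers positive predictive value from C/N to C/(N + F). A fifth more pairs thus costs a sixth of that value, and her recovery score misses the loss entirely.

Because evidence across grammars is sparse, she should run the parent grammar, trained on the same structures, and report both metrics, keeping self-alignment only as a control.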